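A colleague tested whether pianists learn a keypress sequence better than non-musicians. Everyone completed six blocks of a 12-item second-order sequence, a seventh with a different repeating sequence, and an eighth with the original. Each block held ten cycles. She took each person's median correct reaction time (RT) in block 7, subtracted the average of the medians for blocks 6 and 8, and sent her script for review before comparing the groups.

The script probably understates the disruption from both sides. People start adjusting to a new sequence within two or three cycles, which lowers the block 7 median. They need about as long to readjust in block 8, which raises the baseline. If pianists adjust faster, they could appear to have learned less.

Plot median correct RT per cycle across blocks 6 to 8, having first fixed trials 3 to 26 as the early window. The first two trials are unpredictable.

For initial cost, subtract the median of block 6's last two cycles from block 7's early median. If training shows rest or warm-up effects, subtract block 6's early median instead. For adaptation, take block 7's early median minus that of its last 24 trials, then subtract the same difference in block 6. Report recovery in block 8 separately.

Keep the existing score alongside these, and prefer it if the transfer curves are flat. The plot matters because these windows rest on limited gaze evidence and have not been validated for RT.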